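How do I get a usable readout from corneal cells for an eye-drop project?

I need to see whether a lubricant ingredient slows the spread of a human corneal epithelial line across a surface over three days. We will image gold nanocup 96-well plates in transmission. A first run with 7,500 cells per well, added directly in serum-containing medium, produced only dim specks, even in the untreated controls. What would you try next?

Coat each well with 50 µL of sterile 100 µg/mL polyethyleneimine for two hours at 37°C, then wash away the toxic excess twice with sterile water. Its positive charge helps cells flatten into the shallow sensing zone, which serum on plain gold may not achieve. Caco-2 cells generally adhere and register better on it than on uncoated gold, poly-L-lysine or collagen IV. Also plate 20,000 cells for a steady response, because 10,000 or fewer look sparse. Reports conflict and corneal cells may differ, so test coatings and cell numbers side by side before dosing.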